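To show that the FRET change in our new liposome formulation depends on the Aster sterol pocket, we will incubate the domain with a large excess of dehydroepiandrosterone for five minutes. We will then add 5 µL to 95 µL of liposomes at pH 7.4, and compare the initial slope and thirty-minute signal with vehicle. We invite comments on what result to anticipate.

This control assumes that a site plugged in plain buffer stays plugged among membranes. A reversible, oily ligand need not stay put, since bilayers can draw it off and restore the protein's activity. Your liposomes will probably do this to the steroid, so I expect your two measures to disagree. The slope may suggest almost complete inhibition while the endpoint shows little, and you could wrongly attribute the late signal to a route that bypasses the pocket.

Aster domains treated as you propose typically give an S-shaped curve: a quiet period that is longer at higher doses, then a burst of transfer. The initial rate overstates the lasting effect, and a late reading can miss the delay altogether. Its duration in your formulation will have to be measured.

Please incubate the steroid with the liposomes for two minutes and add protein last, which should nearly remove the lag. Record every ten seconds throughout, and include protein-free wells to establish the background. Because even a large excess inhibits incompletely in either order, state the expected result as a partial slowing of transfer.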